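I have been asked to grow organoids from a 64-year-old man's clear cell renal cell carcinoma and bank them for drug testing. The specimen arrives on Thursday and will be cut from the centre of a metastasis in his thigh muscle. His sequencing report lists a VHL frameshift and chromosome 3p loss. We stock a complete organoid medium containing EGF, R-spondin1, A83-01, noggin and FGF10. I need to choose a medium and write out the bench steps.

The usual approach is to plate in complete medium, and its flaw is that it can feed normal kidney epithelium better than the cancer. That matters when tissue is cut from a kidney. Normal tubule cells benefit from R-spondin1 and A83-01, which adult renal tumours can generally do without, so there I would drop both and keep EGF.

This piece comes from thigh muscle, which has no renal tubules or other normal epithelium. There is no competing epithelium to select against, and comparing factor withdrawals with normal kidney would only use up cells. I will use our complete medium.

1. I will fix one piece for histology and freeze another for DNA, so that I have references from this particular deposit.
2. I will trim away muscle and necrotic tissue, then mince and digest the rest with 10 µM Y-27632 present.
3. After straining and counting, I will seed about 20,000 cells in each 40 µL dome, keeping the Matrigel above 75%.
4. Once the domes set, I will add Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190, plus R-spondin1, A83-01, noggin and FGF10 at our standard concentrations.
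5. I will feed every few days and stop the Y-27632 after day seven.
6. I will split 1:2 to 1:3 as growth allows, probably every two to three weeks, and freeze early vials.
7. Before releasing the line, I will compare its histology, mutations and copy number with the reference pieces, including the VHL frameshift and 3p loss.

That last step is the identity check that any new line needs. Some tumours never establish, so I will also cryopreserve any spare cells for a second attempt. The medium we already stock will do for Thursday.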